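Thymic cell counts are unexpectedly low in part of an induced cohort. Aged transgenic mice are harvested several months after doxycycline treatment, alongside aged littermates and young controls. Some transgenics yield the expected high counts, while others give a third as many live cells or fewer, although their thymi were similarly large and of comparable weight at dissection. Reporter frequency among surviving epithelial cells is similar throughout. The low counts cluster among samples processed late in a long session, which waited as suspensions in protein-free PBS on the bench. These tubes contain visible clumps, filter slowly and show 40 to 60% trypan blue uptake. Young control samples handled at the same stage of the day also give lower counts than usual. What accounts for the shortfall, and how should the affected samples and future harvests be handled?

The shortfall is almost certainly cell death while the suspensions waited. Thymocytes survive poorly in protein-free PBS at room temperature, and DNA from dead cells traps live ones in clumps that are lost on the filter. The late young controls show the same loss, while comparable thymus weights and reporter frequencies argue against failed induction. To confirm it, plot live cells per milligram against waiting time or processing order for all groups.

Treat absolute counts from the affected samples as unreliable. Apply one exclusion rule across all groups, based on delay or viability (below 80%, for example), and report results with and without those samples. Adding back the trypan-positive cells will not recover the true count, because lysed and clumped cells are missing. Use thymus weight as the main readout for this cohort, supported by counts from promptly processed samples. Subset frequencies are also suspect, since double-positive thymocytes die preferentially.

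Any suspensions still in hand can be treated with DNase I at about 100 µg/mL for 10 to 15 minutes at room temperature, in medium containing calcium and magnesium without EDTA. Wash, filter at 70 µm and stain with a viability dye. This may rescue qualitative phenotyping, though not the counts.

For future harvests, hold thymi intact on ice in HEPES-buffered RPMI with 2 to 5% FBS. Work in batches of four to six mice with the groups interleaved, keep suspensions cold in serum-containing buffer, and count within about 30 minutes of dissociation. Include DNase in epithelial digests, adding 2 mM EDTA only afterwards. Scale up buffer and enzyme volumes for enlarged thymi, which easily overload a standard preparation.

Before using more aged mice, rehearse with a few young ones at the start and end of a session, aiming for over 90% thymocyte viability in both. If the late samples still suffer, add a second person or split the harvest across days, with every group represented each day.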